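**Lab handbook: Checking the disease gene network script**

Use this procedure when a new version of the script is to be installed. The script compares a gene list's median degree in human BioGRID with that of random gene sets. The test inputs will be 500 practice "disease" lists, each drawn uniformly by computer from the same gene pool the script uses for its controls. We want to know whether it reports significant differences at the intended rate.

1. Use the ordinary random controls. Real disease lists need function-matched controls because their skewed functional makeup explains part of their network differences. These lists are drawn exactly as the controls are, so they have no systematic skew in function or research attention.
2. Compare each list with 1,000 random sets of equal size, because that reproduces the chance variation in the inputs.
3. Count the p-values below 0.05. Chance should put roughly 5% there, so approve the version when the count is within binomial sampling error of that rate or below it.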